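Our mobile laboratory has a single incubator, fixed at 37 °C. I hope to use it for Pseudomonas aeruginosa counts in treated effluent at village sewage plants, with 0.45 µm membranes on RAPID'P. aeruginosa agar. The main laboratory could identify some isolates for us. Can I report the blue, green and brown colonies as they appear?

Check them first. At 41.5 °C, roughly a quarter of such effluent colonies fail when restreaked on that agar, and almost all those failures are false positives. Your counts could contain these too, though whether restreaking exposes them at 37 °C is unsettled.

Streak 30–40 on both that agar and non-selective LB at 37 °C. Have the failures and several survivors identified from LB. Adopt restreaking, counting only regrowth, if failures are other organisms and most survivors are P. aeruginosa. If not, or if nearly everything regrows, identify colonies from LB instead.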